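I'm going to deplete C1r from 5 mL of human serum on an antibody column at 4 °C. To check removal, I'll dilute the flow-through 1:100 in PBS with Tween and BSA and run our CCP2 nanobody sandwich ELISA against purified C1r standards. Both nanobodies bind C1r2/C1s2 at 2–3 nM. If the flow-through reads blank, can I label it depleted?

You would be treating silence as proof of absence, in a mixture where other proteins cling to the target. A probe gives the same blank whether its site has been removed or merely covered. People testing lipid binding on membranes face this ambiguity: adding blocking protein first can abolish a real signal, possibly by smothering lipids that are still there.

Your potential blocker comes with the serum. Any C1r that escapes the column may remain with C1s and C1q in the calcium-dependent C1 complex. You could therefore overestimate removal, and even approve serum from a column that caught nothing.

That blank would not justify the label. CCP2 nanobodies can fail on undepleted serum at 1:100, probably because assembled C1 hides their epitopes. Your affinities were measured without C1q, and dilution cannot be trusted to separate the complex. Add 5 mM EDTA to the diluent, with no calcium, and use it for the starting serum, flow-through and standards. Capture for two hours at 37 °C. Call the flow-through depleted, to the assay's detection limit, only if it stays blank while the starting serum reads strongly on the same plate.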